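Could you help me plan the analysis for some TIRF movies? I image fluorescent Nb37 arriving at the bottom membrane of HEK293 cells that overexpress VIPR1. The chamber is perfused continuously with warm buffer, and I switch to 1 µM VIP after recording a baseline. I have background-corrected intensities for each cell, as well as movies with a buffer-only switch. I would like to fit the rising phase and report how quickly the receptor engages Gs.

You will need additional movies before fitting. VIPR1 drives both Gs and Gq/11, and Nb37 recruitment reflects both. The Gq/11 contribution is an early burst, so your fit could make Gs engagement look faster than it is.

1. Bathe the coverslips in 1 µM YM-254890, which inhibits Gq/11, for 30 minutes at 37°C. Give sister coverslips the equivalent 0.1% DMSO.
2. Put the same treatment in every perfusion reservoir, including the VIP solution, so that exposure continues until the last frame.
3. Image for five minutes before the switch and 30 minutes after it. Include buffer-only switches in both groups.
4. Express each cell's fluorescence relative to its mean baseline, then subtract its group's average buffer-only trace.
5. Fit the YM-254890 trace to obtain Gs kinetics. Its gap from the DMSO trace approximates the Gq/11 contribution, although crosstalk may distort that estimate.

This approach was established with luminescence, so verify it on your microscope. In cells lacking both Gαs and Gαolf, the drug should abolish any recruitment that VIP still produces.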